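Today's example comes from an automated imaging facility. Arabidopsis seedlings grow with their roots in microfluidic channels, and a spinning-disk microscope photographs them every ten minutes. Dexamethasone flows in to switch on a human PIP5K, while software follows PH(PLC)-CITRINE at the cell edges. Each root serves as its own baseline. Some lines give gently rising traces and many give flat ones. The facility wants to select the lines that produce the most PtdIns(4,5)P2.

You might be tempted to sort those traces by slope. But however precisely you film it, you are measuring where a protein goes, and in Arabidopsis roots this protein can remain cytosolic while the lipid rises enormously. Perhaps native proteins get to the lipid first, or perhaps it turns over too quickly. We don't know. A flat trace may belong to your best line, and showing that salt moves the sensor would not tell you otherwise.

So take every line to the bench, together with the parent. Grow seedlings for about six days, and set up at least three replicates of three seedlings for both dexamethasone and solvent alone. Give each sample 10 µCi of ³²P-orthophosphate for roughly 20 hours. Extract the lipids, separate them on thin-layer plates, and read the plates with a phosphorimager. If you cannot use isotopes, find a collaborator or use phosphoinositide mass spectrometry.

Next, express PtdInsP2 and PtdInsP as shares of all labeled phospholipid. For each share, and for PtdInsP2 over PtdInsP, divide the induced value by the mock value. You want lines that resemble the parent when uninduced, and whose product and ratio repeatedly rise more than the parent's. Start with a twofold threshold, but check it against your scatter, because it has not been validated.

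Then run doses and times on the lines you keep, looking for product going up as substrate goes down. Use the briefest induction that works, as roots can develop defects within 12 hours.

Your microscope still has a job. Bring in PH(FAPP1) in a second color and film it leaving the plasma membrane as PtdIns4P is consumed. That backs up the chemistry without quantifying product.

Remember, too, that these plates leave isomers unresolved, that whole seedlings can mask a local change, and that a phenotype could reflect lost substrate as well as gained product.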